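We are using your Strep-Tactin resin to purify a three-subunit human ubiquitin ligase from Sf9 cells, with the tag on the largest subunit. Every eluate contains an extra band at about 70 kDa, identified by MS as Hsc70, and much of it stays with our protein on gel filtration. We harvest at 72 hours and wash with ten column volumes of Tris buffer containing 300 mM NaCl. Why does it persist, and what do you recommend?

Hsc70 is most likely bound to exposed hydrophobic regions on your ligase, particularly unassembled tagged subunit. Release requires ATP, so it survives salt washes and gel filtration. We recommend the following, in order:

1. Wash the loaded resin with your buffer plus 5 mM ATP, 10 mM MgCl2 and 100 mM KCl at pH 8. Use three washes of five column volumes, pausing ten minutes each, at room temperature if tolerated.
2. If the tagged subunit is in excess, reduce its expression or move the tag to the limiting subunit.
3. Harvest at 48 to 60 hours, since folding deteriorates late in infection.

Compare ATP and ordinary washes on a split batch, checking stoichiometry and activity. If Hsc70 persists, try anion exchange, which often separates intact complex from chaperone-bound material.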